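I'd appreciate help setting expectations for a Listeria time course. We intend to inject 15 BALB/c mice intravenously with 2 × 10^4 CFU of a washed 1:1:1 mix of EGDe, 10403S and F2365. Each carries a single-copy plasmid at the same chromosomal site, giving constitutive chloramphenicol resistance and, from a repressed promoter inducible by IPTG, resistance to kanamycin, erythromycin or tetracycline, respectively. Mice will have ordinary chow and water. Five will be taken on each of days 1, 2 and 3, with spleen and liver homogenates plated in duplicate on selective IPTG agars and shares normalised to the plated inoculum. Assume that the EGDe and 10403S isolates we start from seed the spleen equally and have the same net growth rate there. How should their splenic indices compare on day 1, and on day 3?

Each index is a strain's share of the splenic bacteria divided by its share of the inoculum. Equal seeding preserves the input ratio of EGDe to 10403S, and equal net growth keeps it there.

The tags could shift that ratio if one resistance gene cost more than another in the mouse. However, the distinguishing genes are repressed, and these mice receive no IPTG, so they stay essentially off until plating. Slight leakage from a single copy is very unlikely to matter over three days. The constitutive chloramphenicol resistance and the integration site are shared, so any cost from those should fall on both strains alike.

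F2365 affects the denominator equally for both. If it keeps pace, both indices will be near 1, and if it falls behind, both will rise together towards about 1.5.

Expect the EGDe and 10403S indices to be about equal on day 1 and still about equal on day 3, with a ratio near 1 and ordinary scatter among the five mice.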